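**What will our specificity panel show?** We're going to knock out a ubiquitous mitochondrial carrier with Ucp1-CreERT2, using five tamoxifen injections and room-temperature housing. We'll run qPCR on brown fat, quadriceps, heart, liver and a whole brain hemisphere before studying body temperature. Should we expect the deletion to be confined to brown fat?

**Best answer**

You're treating one gene's activity as a cell's identity. Other lineages often share such badges, and their contributions get mislabelled. In chilled brown fat, dendritic cells carry the macrophage marker F4/80 and probably generate most of the apparent macrophage division. Your equivalent would be recombined cells hidden in a large sample, making the knockout look too clean. Losing cells that supply 2% of a transcript shifts qPCR by only 0.03 cycles.

So expect a clean-looking panel, but Ucp1-CreERT2 can still recombine in a small fraction of choroid plexus cells. Survey a matched Rosa26-tdTomato cross before picking tissues, including sections through the ventricles. Dissect positive sites individually and test your own allele, since reporters can recombine more readily. Mention the plexus explicitly when you describe specificity.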